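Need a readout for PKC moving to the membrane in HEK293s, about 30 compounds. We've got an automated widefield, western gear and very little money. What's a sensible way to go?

I'd image a GFP-tagged PKC in 96-well plates and confirm the hits by fractionation western. Translocation is usually obvious on a widefield, and plasmids are cheap from Addgene. If the isoform is open, PKC alpha is a good conventional choice, while delta reports diacylglycerol without needing calcium.

Coat thin-bottomed black plates with poly-D-lysine, seed about 15,000 cells per well, and transfect the next day with 50 to 100 ng DNA using PEI. A day later, serum starve for two hours and add compounds at 1 and 10 µM in triplicate. Include matched DMSO and 200 nM PMA on every plate. For inhibitors, pretreat for 30 minutes, then add a submaximal PMA dose.

Run a live time course with the controls first, since receptor-driven responses can reverse within a minute or two, whereas PMA's persists. Otherwise, start with 2, 10 and 30 minutes. Fix for 15 minutes by adding an equal volume of 8% PFA straight to the medium, which keeps HEKs attached. Stain with Hoechst and far-red wheat germ agglutinin, without permeabilizing, and image at 20x or 40x.

In CellProfiler, measure the ratio of membrane to cytoplasmic GFP in at least 100 modestly expressing cells per well, and repeat on three days. Look at the images for every hit, because rounding can mimic a membrane rim.

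To confirm, lyse without detergent, clear the nuclei, spin at 100,000 g for 45 minutes and blot both fractions for endogenous PKC. Digitonin extraction works if you have no ultracentrifuge. A phospho-PKC substrate blot is an easier fallback, though it reports activity rather than location.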